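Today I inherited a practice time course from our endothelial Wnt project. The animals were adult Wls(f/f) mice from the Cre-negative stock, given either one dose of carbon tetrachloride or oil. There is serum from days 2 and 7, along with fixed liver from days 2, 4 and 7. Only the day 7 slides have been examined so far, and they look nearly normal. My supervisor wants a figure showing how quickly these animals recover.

A rushed report could label these mice Wls-deficient and dismiss the healthy day 7 tissue as never having been injured. That would misread their genotype.

The concern is real when a Cre driver has removed Wls from endothelium before dosing. Pericentral identity weakens, and a single carbon tetrachloride dose can leave no detectable damage even though a few cell layers still stain for Cyp2e1. A tidy late section from such an animal is no evidence of healing. These mice, however, carry no Cre. Their floxed alleles remain functional, so I expect normal zonation and ordinary susceptibility. I can treat this as a standard injury and recovery series.

First, I will run ALT and AST on the stored serum, comparing dosed mice with oil controls on each day. I expect a large rise on day 2 that has mostly subsided by day 7.

Second, I will code the H&E slides and outline necrosis around several central veins per animal. Necrotic area divided by total tissue area examined gives one fraction for each mouse.

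Third, I will stain for F4/80, paying particular attention to day 4, when macrophages should be gathered around the damaged veins.

Fourth, I will measure the glutamine synthetase, Cyp2e1 and E-cadherin domains against the oil group. Pericentral markers should fall as cells die and then return. E-cadherin normally spreads inward during days 2 to 5, so I will not call that a defect.

Finally, I will plot individual animals against time, with representative images underneath. The sampling days limit how precisely I can date recovery, and the legend will say so.

If early necrosis and enzyme release give way to restored architecture, the plain reading is correct. These livers were damaged and had largely healed within a week.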